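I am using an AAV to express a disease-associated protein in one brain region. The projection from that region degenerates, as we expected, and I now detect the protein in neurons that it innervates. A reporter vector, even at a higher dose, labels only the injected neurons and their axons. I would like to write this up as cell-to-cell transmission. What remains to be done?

You still need to see what the reporter does in a dying pathway. A reporter that stays confined in healthy axons can appear in their targets during degeneration, so your control does not tip the balance toward transmission. One of the likeliest alternatives is that failing terminals let out vector, and target neurons express it.

1. Identify doses that kill and spare the projection. Use percent survival relative to the opposite side and a marker specific to its terminals.

2. Test both alongside reporter alone and, above all, reporter plus the killing dose. Use identical capsids, promoters and intervals, and equalize total particles across reporter groups.

3. Regard degeneration-dependent reporter labeling as nonspecific spread. Transmission gains ground if only your protein crosses despite degeneration and a sensitive reporter assay.

4. Since the case for escaping vector is circumstantial, seek transgene RNA in situ and vector genomes in isolated target cells. Finding protein with neither supports transmission.

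Meanwhile, report downstream protein following degeneration, and state that you cannot tell whether protein or vector moved.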